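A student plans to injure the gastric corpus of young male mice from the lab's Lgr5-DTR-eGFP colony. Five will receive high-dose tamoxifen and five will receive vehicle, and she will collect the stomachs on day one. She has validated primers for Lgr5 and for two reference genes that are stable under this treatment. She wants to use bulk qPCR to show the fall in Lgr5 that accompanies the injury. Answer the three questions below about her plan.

**1. Is bulk Lgr5 qPCR a suitable readout here?**

Yes. The circumstance in which it can mislead is diphtheria toxin ablation. A day after three daily toxin doses, chief cells can be absent while corpus Lgr5 appears unchanged, although that finding varies by lab. Such experiments are judged by staining for gastric intrinsic factor. Her mice carry the toxin receptor, but the agent she is giving is tamoxifen. On day one after high-dose tamoxifen, bulk Lgr5 does fall, so the assay reflects the injury.

**2. How should she make the measurement?**

She should dissect the same region of corpus from every mouse, leaving out forestomach and antrum, and freeze or stabilize it promptly. Next she should extract RNA, remove genomic DNA, and reverse-transcribe equal amounts. She should run Lgr5 and both reference genes in technical replicates, with the usual no-template and no-reverse-transcriptase wells.

For each mouse, ΔCt is the Lgr5 Ct minus the mean Ct of the references. Subtracting the vehicle group's mean ΔCt gives ΔΔCt, and relative expression is 2^(−ΔΔCt). A ΔΔCt of one thus corresponds to half the control level. She should compare the groups using their ΔCt values, counting each animal once.

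**3. What should she conclude if Lgr5 is lower in the treated group?**

She should take the result at face value. Lgr5 mRNA has decreased in the corpus as a whole, as expected at this stage of tamoxifen injury. Her question concerns the overall tissue level, and that is what bulk qPCR measures. She should plot the individual mice, give the fold change with its confidence interval, and report the decrease as her day-one readout of the injury.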